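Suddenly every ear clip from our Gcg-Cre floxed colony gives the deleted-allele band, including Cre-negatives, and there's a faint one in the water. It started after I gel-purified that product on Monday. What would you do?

This is almost certainly carryover from Monday's purified product, given the timing and the band in the water. I'd replace everything cheap at once and hold off culling or pairing on any results since then.

- Discard the open water, master mix, working primers and lysis reagents. Remake primers from stocks only if those have stayed shut since Monday, and otherwise reorder.
- Wipe the bench, racks and pipette exteriors with fresh 10% bleach, leave for ten minutes and rinse. Ethanol won't destroy DNA.
- Set up away from the gel area, with filter tips, a clean coat and pipettes that have never handled product. Store the purified band on the post-PCR side.

Then run several waters, a lysis blank, a Cre-negative extract from before Monday, a few suspect extracts and a known positive, added last. If the waters still show the band, order new primers and set up in another lab. If only the suspect extracts do, they probably picked up product, so take fresh tissue with a bleached, rinsed punch.

Should particular Cre-negatives stay positive on fresh samples with clean blanks, check their parents for germline deletion, although that wouldn't explain the water.

In future, using dUTP mix with uracil-DNA glycosylase will limit carryover, but it won't remove the product already around.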